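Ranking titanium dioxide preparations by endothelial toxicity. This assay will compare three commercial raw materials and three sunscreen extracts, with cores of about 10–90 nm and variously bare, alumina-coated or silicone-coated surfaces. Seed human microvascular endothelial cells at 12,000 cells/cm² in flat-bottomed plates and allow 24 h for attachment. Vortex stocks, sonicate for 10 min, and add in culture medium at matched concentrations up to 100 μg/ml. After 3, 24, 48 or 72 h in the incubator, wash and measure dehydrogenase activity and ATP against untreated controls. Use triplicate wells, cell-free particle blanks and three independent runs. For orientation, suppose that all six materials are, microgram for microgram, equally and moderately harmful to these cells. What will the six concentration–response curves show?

I start with what reaches the cells, since they lie beneath a few millimetres of medium. Titanium dioxide agglomerates in medium despite sonication, to a degree that depends on its coating and any sunscreen residue. By a rough Stokes estimate, a loose 500 nm agglomerate falls 3 mm in about ten hours, and micron-sized clumps arrive within a few hours. Well-dispersed particles of 100 nm or less arrive mainly by diffusion over days. Silicone-coated material may wet poorly and partly float or stick to plastic.

Is that enough to matter? With equal intrinsic toxicity, even a twofold difference in delivery would create an apparent ranking, and these surfaces could easily give several-fold differences. Longer exposure lets slowly settling material catch up, but does not recover floating material or equalise cumulative exposure.

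I also consider optical interference from particles that survive washing. Cell-free blanks capture this imperfectly, but I expect it to be secondary, mainly affecting the highest doses.

I therefore expect six curves that do not coincide. Preparations that settle quickly will look more toxic, while stable or floating ones will look milder. The differences in delivery will be greatest at 3 and 24 hours, when effects may still be small, and should narrow by 72 hours. The ranking could be reproducible while reflecting only delivery. I would measure agglomerate size and effective density in medium, keep the liquid depth fixed, and plot responses against deposited mass per area, ideally checked by measuring cell-associated titanium. The curves should then largely converge.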